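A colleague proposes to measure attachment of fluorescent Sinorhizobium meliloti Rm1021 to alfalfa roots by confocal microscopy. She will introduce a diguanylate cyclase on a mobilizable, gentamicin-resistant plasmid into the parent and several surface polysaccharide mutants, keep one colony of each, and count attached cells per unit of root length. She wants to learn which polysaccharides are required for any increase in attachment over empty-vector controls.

The natural first move is to accept a resistant colony and attribute poor attachment to its mutation. Yet resistance does not show that the cyclase is intact. Some pBBR1 plasmids encoding the cyclase Rup4959 are reportedly found rearranged in Pseudomonas putida after electroporation, though not after mating. For her different host and construct, this is simply grounds for inspection after either route.

She can mate each recipient overnight on TY at 30°C with an E. coli donor and a pRK600 helper. Streptomycin plus gentamicin will select exconjugants, provided both E. coli strains are streptomycin-sensitive. She should then sequence the recovered plasmids.

Most importantly, any unresponsive mutant should be retested with a replacement plasmid. She should passage it without gentamicin, find sensitive colonies, confirm loss by extraction and repeat the mating. Screening about 50 exconjugants with a plate assay that responds to the cyclase would expose mixed behaviour before imaging.

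I recommend approving the microscopy with several verified clones per strain, and requiring complementation for each defect that persists.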